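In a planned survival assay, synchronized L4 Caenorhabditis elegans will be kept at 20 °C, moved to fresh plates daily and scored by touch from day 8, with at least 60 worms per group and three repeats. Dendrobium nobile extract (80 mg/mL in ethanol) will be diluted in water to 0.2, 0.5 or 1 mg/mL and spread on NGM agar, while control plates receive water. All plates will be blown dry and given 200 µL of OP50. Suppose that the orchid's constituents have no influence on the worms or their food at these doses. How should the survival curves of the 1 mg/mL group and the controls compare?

If this assay wrongly credited the extract with changing lifespan, the step to suspect would be the solvent, because water controls could look perfectly normal while revealing nothing about ethanol. Ethanol can alter worm lifespan, and daily transfers would renew any exposure.

The amount matters, however. Diluting 80 mg/mL to 1 mg/mL gives 1.25% ethanol in the spreading solution. Assuming roughly 200 µL is spread on 10 mL of agar, that becomes about 0.025%, or 4 mM, even with no evaporation. Blowing the plates dry lowers it further. Clear effects on fed adults generally require something approaching a percent throughout the medium, dozens of times more. Trace ethanol can prolong the survival of starved larvae by supplying carbon, but these worms have plenty of OP50, and the bacteria are added after drying. A solvent effect large enough to detect is therefore unlikely.

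The 1 mg/mL and control curves should essentially overlap, with similar medians of roughly two to three weeks and no reproducible difference across the three repeats. Spreading 1.25% ethanol on the control plates would make the comparison tidier, but should not change that outcome.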